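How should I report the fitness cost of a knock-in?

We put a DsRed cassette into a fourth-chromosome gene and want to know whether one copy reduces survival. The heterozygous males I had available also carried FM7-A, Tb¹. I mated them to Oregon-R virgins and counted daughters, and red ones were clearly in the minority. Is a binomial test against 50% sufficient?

Repeat the cross using knock-in males from a line that has never carried FM7-A. That balancer is a translocation, with its X tip and rDNA on an unmarked fourth that its males cannot live without. In your fathers, DsRed sat opposite that chromosome, so red daughters normally lack one X tip. This can reduce survival even with a harmless cassette. Transmission might be skewed too, although that is unmeasured. If you have no independent line, remove the balancer and make the knock-in homozygous, if viable, to exclude the hidden fourth. Then generate fresh heterozygotes and test against 50%.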